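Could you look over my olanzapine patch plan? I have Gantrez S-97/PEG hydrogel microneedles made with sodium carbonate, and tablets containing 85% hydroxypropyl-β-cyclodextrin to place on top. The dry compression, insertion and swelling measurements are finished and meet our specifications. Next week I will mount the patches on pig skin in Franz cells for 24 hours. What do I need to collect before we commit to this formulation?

You first need evidence that the needles come out whole. Under tablets this rich in cyclodextrin, your gel can leave its tips in skin within a day, despite passing dry tests.

1. Make PVA/PVP arrays your lead candidate. Cast an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight. Dry it, then crosslink at 130 °C for three hours.
2. Run both gels in skin for 24 hours under your real tablets, alongside matched tablets with glucose replacing cyclodextrin.
3. Before wiping, magnify each array and its skin site. Match anything in the pores against shortened needles.
4. For each replicate, calculate tip loss as 100 × needles missing tips / needles originally present.

If only the cyclodextrin patches lose tips, change the gel, since olanzapine needs the solubiliser. If glucose patches lose them too, check curing, swelling and handling. Compare permeation only among pairs that stay intact. The evidence for this weakness is limited and qualitative, so your own counts matter.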